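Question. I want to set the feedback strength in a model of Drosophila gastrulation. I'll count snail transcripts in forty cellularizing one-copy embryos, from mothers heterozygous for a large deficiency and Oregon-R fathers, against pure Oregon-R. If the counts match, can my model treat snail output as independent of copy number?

Best answer. You are fitting one parameter to a perturbation that changes many things, so it will absorb them all. Cell biologists face this with ATG2A mutants that lose membrane tethering along with lipid transfer, making transfer look responsible for everything.

Your extra change is in the mothers, who lack a copy of many genes and probably lay different eggs. That can elevate even zygotic snail, disguising partial compensation as complete. Your fitted feedback would be too strong.

Add the reverse cross, deficiency males to Oregon-R females, and process both directions together. Divide each one-copy mean by the Oregon-R mean, and bootstrap the difference between ratios. Report both, but fit your model to the paternal-deficiency ratio, since only that comparison holds the mothers constant.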